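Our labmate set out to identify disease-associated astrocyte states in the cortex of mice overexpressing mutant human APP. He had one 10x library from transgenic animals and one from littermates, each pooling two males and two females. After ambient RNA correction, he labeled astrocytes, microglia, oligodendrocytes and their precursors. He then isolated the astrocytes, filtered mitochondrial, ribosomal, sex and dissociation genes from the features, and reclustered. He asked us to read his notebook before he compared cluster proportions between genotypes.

The notebook needs a check for genes that follow the library. Cmss1 and Cdk8 can be raised in all cell types of one library, even when ambient contamination is low. His filters retain both, so a technical difference could be presented as a disease state. We recommend these revisions.

First, he should extend the exclusions to Cmss1, Cdk8, Gm42418 and Malat1, verifying each name in his reference. He should also consider the transgene and any gene or pseudogene collecting its reads, which could sort cells by genotype alone.

Second, and most importantly, he should return to the full dataset and compare libraries within each glial type. Genes exceeding an absolute log2 fold change of 1, with matching direction throughout, are candidates. A few with nothing in common belong among the exclusions. An organized response, such as interferon signaling, may be disease biology and should remain.

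Third, he should request 3,000 variable features for the astrocytes, discard the excluded names, and take the first 2,000 left into scaling and PCA. No counts need deleting.

Fourth, he should set this clustering beside one without exclusions and examine loadings, markers and library proportions. A credible disease state will retain a coherent signature. The excluded genes also deserve skepticism if they top his differential expression results.

Finally, he should sex the cells using Xist and Y-linked counts and look for both sexes in each genotype-specific cluster. One restricted to a single sex and library, with Cdkn1a and Fkbp5 also raised in another cell type, may trace to one stressed animal. He can consider dropping those cells, provided he says so.

The named genes are implicated only by observation, and his own comparison will show whether they matter here. The transgene could also alter many cell types at once, so a firm genotype claim needs independent libraries.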